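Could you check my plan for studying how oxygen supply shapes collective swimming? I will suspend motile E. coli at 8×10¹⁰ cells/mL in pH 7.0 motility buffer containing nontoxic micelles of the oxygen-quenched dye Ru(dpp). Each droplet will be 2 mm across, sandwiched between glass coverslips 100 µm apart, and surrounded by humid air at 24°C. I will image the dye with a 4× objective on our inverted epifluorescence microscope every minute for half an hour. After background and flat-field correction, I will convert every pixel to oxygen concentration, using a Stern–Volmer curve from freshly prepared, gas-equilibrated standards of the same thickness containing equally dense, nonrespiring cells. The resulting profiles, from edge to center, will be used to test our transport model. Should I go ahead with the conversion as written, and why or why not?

The conversion requires brightness to depend only on oxygen. Our standards match thickness and starting cell density, and humid air limits evaporation, but will the cells stay evenly spread?

Let's assume respiration of 10⁻¹⁷ mol per cell per minute. We then consume 8×10¹⁰ × 10⁻¹⁷ = 8×10⁻⁷ mol/mL per minute, against about 2.5×10⁻⁷ mol/mL dissolved, so oxygen lasts 2.5/8 ≈ 0.3 minutes. Diffusion over the 1 mm radius takes roughly 1²/(4 × 0.002 mm²/s) = 125 seconds. We should therefore get a strong gradient even with severalfold slower respiration.

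Motile E. coli migrate along oxygen gradients and slow down when oxygen runs out. Assuming a drift of just 2 µm/s, they cover 300 µm in 300/2 = 150 seconds, so dense bands and depleted zones could form well within our half hour. Our nonrespiring standards won't reproduce them.

Would that affect the light? Assuming 8×10⁸ cells/mL per optical density unit, our 0.01 cm layer has an optical density of (8×10¹⁰/8×10⁸) × 0.01 = 1. Scattering is therefore substantial. Much of it is forward, so this doesn't establish the size or sign of the error, but a band could change both excitation and collection, and any dye associating with cells would add to that. A fixed flat-field correction cannot remove a moving pattern. Worse, the artifact would track the oxygen gradient and could pass for the transport behavior we want to test.

We shouldn't convert intensity as written. I'm fairly confident the cells will redistribute, though less sure how much bias will result. Let's measure the dye's lifetime instead, which is largely independent of brightness, even if that means borrowing a gated or modulated camera. We should calibrate at 24°C across several cell densities to confirm that one curve holds.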